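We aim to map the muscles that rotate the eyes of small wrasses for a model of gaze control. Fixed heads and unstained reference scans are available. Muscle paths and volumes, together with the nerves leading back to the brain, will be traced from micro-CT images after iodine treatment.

Before any staining, we will free both lenses from their ligament and muscle through small openings at the corneal border and lift them out. The eye cups will remain, preserving the attachments we want to map. Retained lenses would accumulate iodine and cause beam-hardening streaks that could be mistaken for muscle edges, however clean the reference scans look.

Skulls will stay unopened, because daily changes of solution should stain these small brains within days. As the artefact is only sparsely documented, we will screen every orbit for banding before measuring.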